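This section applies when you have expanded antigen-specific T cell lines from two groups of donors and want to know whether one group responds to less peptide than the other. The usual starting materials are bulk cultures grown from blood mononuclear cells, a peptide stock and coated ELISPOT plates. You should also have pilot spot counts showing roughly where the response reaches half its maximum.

Bulk cultures contain many clones with different sensitivities. The EC50 mostly describes the majority, while a high-avidity minority appears as a shallow tail at low doses. Design the assay to measure that tail.

1. Test lines at the same stage, such as their first doubling, and confirm similar frequencies of specific cells. Expansion can change the mixture.
2. Dilute to about five logs below the expected EC50. For a 1 µM midpoint, use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, going further if pilots stay positive. This step matters most, because no analysis recovers untested doses.
3. Start near 30,000 cells per well in duplicate, with several no-peptide wells. You need to detect a few percent of the maximum.
4. Define the primary endpoint beforehand as the lowest concentration giving at least twice background, before subtraction. Requiring about five excess spots and positivity at the preceding doses guards against stray counts.
5. Compare endpoints by Mann–Whitney test. Tie lines that remain positive at the bottom, since their order is unknown.
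6. Report EC50 second and examine the raw curves, because a single sigmoid smooths tails away.
7. Confirm that backgrounds are comparable and that tails persist after dividing each curve by its top response. With unit slope, twice the response gives roughly half the endpoint at unchanged avidity.
8. Repeat some titrations to check stability. If possible, test binding too, by finding the lowest peptide–MHC tetramer concentration that stains twice as many cells as a control tetramer.

Support for this endpoint is thin, and some antigens may show no tail, so let your pilots and repeats guide you. EC50 remains suitable for clones and for curves that shift in parallel.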